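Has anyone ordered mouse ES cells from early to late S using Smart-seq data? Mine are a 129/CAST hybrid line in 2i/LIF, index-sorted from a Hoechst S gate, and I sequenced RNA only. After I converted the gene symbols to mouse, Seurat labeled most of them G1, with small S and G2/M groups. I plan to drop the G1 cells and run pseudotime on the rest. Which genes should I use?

Don't drop them, because a correct sort can give exactly this pattern. Seurat's markers come from human tumors, and G1 is simply what it reports when both scores are negative. In cells like yours, that can happen far more often than the one in four expected from zero-centered scores. Renaming genes does not fix it. Your S group is probably early S and your G2/M group late S, so filtering would remove the middle.

Few lines have been examined, so plot the labels against your indexed Hoechst values. Use those values for ordering now, or markers validated in your cell type.

To build such markers, collect new S cells and G1 controls, separating chromatin from RNA with carboxylic acid beads. Sequence both, allowing about four million DNA reads per cell. Run a two-state hidden Markov model on G1-corrected 40–80 kb bins, skipping X, abnormal chromosomes and blacklisted regions. For cells with 10–90% of bins replicated, fit log expression against that percentage using generalized additive models. Take genes passing a 0.05 false discovery rate with at least 1 TPM in a fifth of cells or more. Confirm that their diffusion map follows replication, then check that Plk1 rises along it in your existing data.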